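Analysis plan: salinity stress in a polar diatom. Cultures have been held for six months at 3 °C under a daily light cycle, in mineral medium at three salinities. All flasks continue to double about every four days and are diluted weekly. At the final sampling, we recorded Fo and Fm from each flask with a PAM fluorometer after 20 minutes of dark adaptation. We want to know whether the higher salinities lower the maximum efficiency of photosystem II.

Dark-adapted fluorescence describes the potential efficiency of photosystem II, which can remain high after measurable electron transport has stopped. That matters when cells have sat in prolonged storage or darkness and the ratio is the only evidence of activity. These cultures keep doubling with light as their sole energy source, so they are evidently photosynthesising.

We will therefore use Fv/Fm as an ordinary stress indicator. We will calculate (Fm − Fo)/Fm for each flask, compare salinities by one-way analysis of variance with flasks as replicates, and report the differences with 95% confidence intervals.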